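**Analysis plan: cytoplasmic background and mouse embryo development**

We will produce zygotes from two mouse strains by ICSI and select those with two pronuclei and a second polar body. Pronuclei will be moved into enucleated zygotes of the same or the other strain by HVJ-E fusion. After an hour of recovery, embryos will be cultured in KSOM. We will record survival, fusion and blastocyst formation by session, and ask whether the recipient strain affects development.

We will use the standard workflow and analysis. The order of fusion and injection matters, in some labs, when unfertilized metaphase II oocytes recover from spindle transfer before ICSI, a schedule that lowers normal fertilization. Our cells will already be fertilized when fused, so none will wait for sperm.

Survival and fusion will be reported for each group. The primary outcome will be blastocysts divided by successfully fused zygotes. We will analyze it by logistic regression, with terms for donor strain, recipient strain, their interaction and session.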